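Unbuffered methanol:chloroform extraction overestimates free phenylalanine (Phe) in leaves that accumulate its precursor, arogenate. In arogenate-rich Arabidopsis, Phe reads up to sixfold too high by LC-MS, while tyrosine and tryptophan are unaffected. Deregulating DAHP synthase raises arogenate about a hundredfold in Arabidopsis and Nicotiana benthamiana, and low-dose glyphosate raises it variably in Arabidopsis.

**Why it happens**

Arogenate is labile to acid and heat, and about half becomes Phe during unbuffered preparation. Good recovery of a Phe standard won't reveal this. The bias depends on the ratio of arogenate to Phe, so it can distort comparisons between genotypes, and controls aren't automatically free of it.

**What to do**

Combine pH 10 phase separation with alkaline resuspension, which cuts conversion to 1–5%. This recipe works, with samples on ice and centrifugation at 4 °C:

1. Extract 30–40 mg of frozen powder for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline as internal standard, then centrifuge.
2. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10.
3. Vortex, centrifuge and freeze-dry 250 µL of upper phase.
4. Resuspend in 100 µL of 80% methanol with 1 mM NaOH.

Also resolve the two compounds chromatographically, because arogenate yields Phe ions after the column. PEEK-lined zwitterionic HILIC works, using an acetonitrile/water gradient with 5 mM ammonium acetate, 0.2% acetic acid and, in the aqueous solvent, 5 µM medronic acid. With negative-mode Orbitrap detection, expect two peaks at m/z 164.071. Both fragment like Phe, so identify Phe by its standard's retention time. Quantify arogenate against an arogenate standard using the later peak, which is far more sensitive than its intact ion.

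Even with buffer, arogenate is recovered only about half as well as norvaline. For absolute amounts, correct it using 10 µM enzymatically made ¹⁵N-arogenate in the extraction solvent. Any ¹⁵N-Phe at Phe's retention time also reveals conversion.

**Limits**

The alkaline method recovers less dehydroquinate and dehydroshikimate, so use unbuffered extracts for those. Neither method reliably measures phenylpyruvate, chorismate or phosphorylated intermediates. The size of the bias isn't established for other species or solvents, nor is the second peak's behaviour on other instruments.

**Deciding**

In new material, split extracts from controls and the samples likeliest to accumulate arogenate. Process one portion as above, and the other with water and no NaOH. If Phe, resolved from arogenate, agrees between them, this bias is small in that material. If water gives more Phe while tyrosine and tryptophan agree, use the alkaline method and recheck earlier values.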